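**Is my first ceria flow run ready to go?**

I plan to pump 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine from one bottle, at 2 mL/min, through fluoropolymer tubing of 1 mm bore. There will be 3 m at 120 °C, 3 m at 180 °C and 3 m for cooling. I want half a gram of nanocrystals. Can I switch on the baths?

**Best answer**

You are making a solid inside a narrow passage, with only its own mother liquor to carry it out. In such arrangements, particles can lodge, catch others and eventually close the passage. Here the solid is ceria, and this mixture does clog hot tubing when pumped alone, so you stand to lose both the run and the coil.

Add a second feed of water at 1.5 mL/min, through an unheated T-fitting ahead of the first bath, and let it boil. That sounds like a fault, but the line stays clear, probably because steam shoves the organic droplets along while the reaction continues inside them. Don't fit a back-pressure regulator to calm it, since suppressing the boiling may remove the benefit. Secure the open outlet in a vented receiver behind a shield in the fume hood.

Expect uniform single crystals, shaped like batch ones but larger, at roughly 16 mg of powder per minute. Collect the yellow particles from beneath the emulsion, and wash them with ethanol and cyclohexane.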